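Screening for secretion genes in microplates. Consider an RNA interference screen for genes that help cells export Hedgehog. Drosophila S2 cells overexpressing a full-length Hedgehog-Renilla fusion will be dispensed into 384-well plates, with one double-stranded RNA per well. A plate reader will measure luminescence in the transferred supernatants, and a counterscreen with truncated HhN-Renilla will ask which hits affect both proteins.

The primary reporter is full length, so it must react with cholesterol and cleave itself before appearing in the medium. Ordinary S2 medium limits this reaction, weakening the signal before any gene is silenced. Cholesterol concentrate boosts both processing and secretion of this reporter, while HhN secretion gains nothing. The medium therefore affects how the two screens compare. Mix 250× concentrate into the bulk medium at 4 µL per mL, maintain it for the whole expression period, and fill screen and counterscreen plates at that same dose.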